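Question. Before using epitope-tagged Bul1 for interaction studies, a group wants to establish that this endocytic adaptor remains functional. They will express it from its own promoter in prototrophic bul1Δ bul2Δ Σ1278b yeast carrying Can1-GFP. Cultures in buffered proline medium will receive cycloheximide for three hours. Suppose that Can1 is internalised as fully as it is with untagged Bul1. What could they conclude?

Model answer. This is a rescue test, in which a normal outcome is credited to the component supplied. Such credit is deserved only if the outcome fails without that component. Where the system can manage by other means, a broken part scores as well as a sound one. A mouse with poor coordination, for example, may crawl along a beam in the time that a healthy mouse takes to walk it, so its time is no proof of normal gait.

Here tagged Bul1 is the part on trial, and Can1 internalisation is the completed crossing. After growth on proline, cycloheximide internalises Can1 with no Bul1/2 at all, and even without Art1, though how is unknown. The result would therefore not validate the tag, and the group might go on to study an inactive protein.

They should do the test on ammonium, where cycloheximide-induced Can1 endocytosis requires Bul1/2. The medium should contain 10 mM ammonium sulfate as its sole nitrogen source, at pH 6.1, and lack arginine, lysine and histidine, whose transport may recruit Art1. They should compare tagged Bul1, untagged Bul1 and empty vector after three hours in 50 µg/mL cycloheximide. If proline is essential, they should use ypt6Δ cells to block recycling, and stimulate with ammonium instead. The tag passes only if both Bul1 forms lower the membrane-to-interior fluorescence ratio similarly while the empty-vector cells keep Can1 at the surface.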